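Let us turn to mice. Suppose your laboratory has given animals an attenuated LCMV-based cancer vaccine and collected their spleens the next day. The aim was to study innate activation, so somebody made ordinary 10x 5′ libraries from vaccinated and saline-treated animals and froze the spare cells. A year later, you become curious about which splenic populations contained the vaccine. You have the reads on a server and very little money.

If you remember your virology, you may object that arenavirus RNAs have no poly(A) tails, so oligo-dT libraries must be useless. That inference would cost you a valuable dataset. The unmodified 5′ kit does pick these RNAs up, perhaps by priming internally. In cultured human blood cells, you can expect signal in about a third of monocytes after a day.

So begin at the computer. Put the vector's NP, GP, L, Z and transgene coding sequences into the mouse reference as annotated genes. Realign, mark cells with any vector count, and calculate the marked fraction of each population in each animal.

Now, performance in tissue from animals is not established, and that one-third figure may not carry over. Pilot the analysis on a few samples. Saline controls should be negative. Look at empty droplets and lymphocytes from vaccinated mice, and tighten your threshold if you find ambient signal. Then stain some frozen cells for nucleoprotein. Only if the staining shows infection while the RNA signal stays poor should you spend money on custom primers.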